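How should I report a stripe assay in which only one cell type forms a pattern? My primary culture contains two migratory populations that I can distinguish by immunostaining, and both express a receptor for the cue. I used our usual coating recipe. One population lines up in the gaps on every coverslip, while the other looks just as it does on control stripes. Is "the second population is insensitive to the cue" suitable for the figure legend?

Repeat the assay with at least five times your usual cue concentration, keeping the usual dose beside it. Until then, you can only write that the second population showed no preference at the concentration tested. It is tempting to treat the first population as a positive control for the entire dish, but cells that respond by stopping may need more protein than cells that respond by leaving. Below that level, they can signal and keep moving.

The rest of the experiment goes as follows.

1. Pair each concentration with its own control. For an Fc fusion, use equimolar Fc and the same amount of clustering antibody. The antibody does not have to scale with the cue. With EphB1-Fc, for example, use 30 µg/mL antibody for 10 µg/mL protein and 80 µg/mL for 50 µg/mL.
2. Treat all coverslips alike. For embryonic neurons, allow 30 minutes at 37°C for stripe coating, apply laminin and poly-L-lysine, and culture about 750 cells/mm² for two days before fixation.
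3. Tally cell bodies by population, because pooling lets avoidance conceal accumulation. Divide by the area of each stripe type.
4. Express preference as the density on the cue divided by the sum of both densities. Values below 0.5 indicate avoidance, and values above it indicate accumulation. Use the dose that exposes both behaviors while leaving controls near 0.5.
5. Follow up a persistently even distribution by measuring a downstream signal on and off the cue. If it differs, the cells probably detect the protein, and more is worth trying.
6. Follow up accumulation with time-lapse recordings or explant outgrowth scored by cell type. Position alone does not distinguish stopping from attraction or adhesion.

Support for the fivefold figure is slim, and the requirement can depend on cue, lot and surface. Whatever you find, put the tested concentrations in the legend.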